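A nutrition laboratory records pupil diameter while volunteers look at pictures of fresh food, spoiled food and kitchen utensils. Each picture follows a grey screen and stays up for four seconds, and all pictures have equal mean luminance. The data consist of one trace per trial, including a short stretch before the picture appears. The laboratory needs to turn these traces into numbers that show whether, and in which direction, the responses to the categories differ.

Write the trace for category c as D(t) = B + L(t) + S_c(t) + noise. B is the baseline, L is the response shared by all pictures, and S_c is the category's own contribution.

Subtracting the pre-picture mean removes B. Subtracting one category from another within a volunteer then cancels L, so the shared response need not be cut out. What remains is the difference in S_c, which can emerge about 350-500 ms after onset.

Averaging only after one or two seconds gives that early difference no weight. If S_c falls and then rises, the average can even report pure dilation. The primary score is therefore M = mean of [D(t) − B] from onset to offset, with the same window for all categories. Including 0.35 seconds of overlap in four seconds shrinks differences by less than a tenth. To exclude it, locate the end of the overlap in pilot traces.

Negative and positive phases can still cancel within M. Over a short interval the trace is nearly straight, so fit D = a + b × t at roughly 400-650 ms and compare b within volunteers. A negative b exposes constriction.

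Because a transient's contribution shrinks as the window grows, also prespecify means for 0-2 and 2-4 seconds. Show the full curves and state whether omitting the first second alters the conclusion. The additive model fails near the pupil's ceiling, so check whether plateaus approach 8 mm.

Finally, S_c contains responses to physical features as well as to perception. Separating them requires controls matched in luminance, colour, shapes, contrast and spatial frequency. Ratings collected afterwards let you compare people who perceived the same picture differently, provided their gaze was similarly steady. Without such support, the difference is only stimulus-specific.

These timings have limited support, so verify them on your display. Overlap does not show that L has ended, and brighter onsets may let it dominate for longer.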